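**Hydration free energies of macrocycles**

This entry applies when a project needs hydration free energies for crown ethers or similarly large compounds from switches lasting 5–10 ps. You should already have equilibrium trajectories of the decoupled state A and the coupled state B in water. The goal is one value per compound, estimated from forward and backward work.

1. Retain soft cores to tame overlaps.
2. Measure both end states' means μ and standard deviations σ of U_B − U_A to establish its range.
3. Define E = (1−λ)μ_A + λμ_B to provide a moving target.
4. Start from s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B), because negative s pulls stragglers toward that target.
5. Switch using enveloping distribution sampling, U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)], because linear coupling evicts water later and dissipates more.
6. Include E's movement in the work and add μ_B to the A-to-B result, since the endpoint is shifted.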